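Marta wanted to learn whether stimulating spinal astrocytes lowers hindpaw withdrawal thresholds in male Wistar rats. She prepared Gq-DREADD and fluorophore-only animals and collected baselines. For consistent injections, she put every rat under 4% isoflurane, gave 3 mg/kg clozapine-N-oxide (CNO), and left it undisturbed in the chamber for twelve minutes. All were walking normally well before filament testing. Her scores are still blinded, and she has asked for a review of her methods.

Anesthetizing every group alike usually seems fair, but matching cannot restore an effect that the anesthesia has prevented. Touch and movement during early astrocyte activation appear to decide whether nociceptive synapses strengthen or weaken. Marta's rats lay still through that period. She should expect thresholds near baseline at the first test and on later days. She should not predict analgesia from synaptic weakening alone.

She needs to repeat the experiment with awake dosing alongside, using both vectors in each condition. The awake rats should be habituated, injected intraperitoneally and released at once, with uniform handling and at least 15 minutes of recorded activity. After testing at about 1.5, 4.5, 24 and 48 hours, she should calculate, for each condition, the mean DREADD change from baseline minus the mean control change.

Confirmed receptor expression, with hypersensitivity only after awake dosing, would implicate the dosing condition. It would not separate lost sensation from the anesthetic's own action, because the sensory explanation rests mainly on recordings.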